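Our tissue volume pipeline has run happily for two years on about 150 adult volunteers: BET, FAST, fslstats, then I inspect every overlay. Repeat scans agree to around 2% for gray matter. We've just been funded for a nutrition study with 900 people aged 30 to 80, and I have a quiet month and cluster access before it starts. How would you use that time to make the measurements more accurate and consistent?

I'd spend the month testing your pipeline against newer ones on older brains, then freeze the winner. Repeatability doesn't establish accuracy, and your main new risk is error that grows with age through atrophy and white matter lesions.

Start by assembling 30 to 40 scans spanning 30 to 80, plus your repeats, borrowing from OASIS or IXI if needed. Manually label selected slices in about ten. Then compare your current pipeline with N4, SynthStrip and FAST, and with SAMSEG and CAT12. Judge them on repeat error, failures and bias against age, aiming for about 1% repeatability. I'd favor SAMSEG for its lesion handling, intracranial volume and longitudinal mode. CAT12 suits voxelwise analyses, and FAST is worth keeping if it ties, provided you sum its partial volume maps.

Also try FAST with age-matched priors kept active throughout (-a, -A and -P). Build them by decade from separate scans, warping and averaging prior-free segmentations, since MNI initialization can add a bias that survives averaging. Any gain is likeliest in gray matter, so check it against your labels, especially at older ages.

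Use the third week to pilot acquisition, with one scanner and coil, a fixed 1 mm T1 and a 3D FLAIR for lesions. Standardize time of day, meals and hydration, since fluid shifts could mimic a nutrition effect.

Finally, put the software in a container and automate quality control with MRIQC and overlay snapshots. Glance at every snapshot, but reserve full inspection for outliers and a random 10%, blind to diet, with exclusion rules written beforehand.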